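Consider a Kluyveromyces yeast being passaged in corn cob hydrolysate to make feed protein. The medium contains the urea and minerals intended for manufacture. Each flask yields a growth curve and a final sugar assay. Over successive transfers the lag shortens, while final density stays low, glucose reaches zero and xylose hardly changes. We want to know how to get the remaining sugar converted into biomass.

A mutant's gain per passage, in log₂ ratio, equals its extra doublings before the xylose phase plus its extra doublings during it. If poor nutrition ends growth early, the second term is zero, so further passages cannot directly reward xylose use.

To restore that term, supply most lines with 10 g/L yeast extract. Total doublings equal log₂(final OD/starting OD), so restart at OD600 0.1 or below, which also limits protection by crowding. Nothing here rewards independence from extract, so screen isolates for xylose consumption in urea-mineral hydrolysate. This mechanism is unproven, so verify that enriched cultures exhaust xylose.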